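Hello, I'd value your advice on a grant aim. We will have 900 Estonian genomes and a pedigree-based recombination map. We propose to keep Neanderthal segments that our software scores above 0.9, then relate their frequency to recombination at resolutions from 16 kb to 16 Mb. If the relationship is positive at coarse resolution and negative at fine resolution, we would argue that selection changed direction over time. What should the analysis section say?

Build it around whether that pattern survives a change of software. Among Europeans, different Neanderthal maps correspond closely beyond several megabases but only loosely at tens to hundreds of kilobases. Some show your negative sign at the finest scales, and the score cutoff can strongly affect results. Reversed selection could yield that sign, but wouldn't explain conflicting maps. Missed short segments are the likelier culprit.

1. Make one map from mean posterior probabilities and another from your 0.9 calls. A match isn't sufficient, so repeat both with a second program on the same people.
2. Interpolate ancestry and recombination to an even grid, and apply the maximal overlap Haar wavelet transform.
3. Scale by scale, correlate coefficients between maps and against recombination. Weight chromosomes by length, and omit one at a time to estimate uncertainty.
4. If fine scales disagree, your first fallback is to try limiting the aim to those that agree.
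5. Before interpreting any negative value, run both programs on hybrids simulated with your recombination map and no selection.

If the simulated calls turn negative while the true ancestry does not, drop the reversal argument.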